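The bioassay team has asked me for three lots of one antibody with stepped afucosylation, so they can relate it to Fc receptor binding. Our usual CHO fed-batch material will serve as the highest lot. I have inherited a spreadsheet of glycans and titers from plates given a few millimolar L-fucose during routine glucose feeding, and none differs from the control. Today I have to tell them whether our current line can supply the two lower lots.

I cannot rule the line out from this spreadsheet. It shows only that fucose failed as a small extra over full glucose. Making fucose a real share of the fed sugar may provide the spread that the binding study depends on.

I'll propose a pilot at 8, 17, 33 and 67% by mass, with glucose-only controls. Wherever a feed would deliver S grams of glucose, I'll give f × S of fucose and the remainder as glucose, starting on day 7 and continuing at every feed. Fucose supplies little energy, so I'll watch glucose and viability along with osmolality, and cut f if glucose runs out.

Before normalizing to controls, I'll subtract high-mannose from total afucosylated glycans, since both groups can fall. Then I'll choose the lowest fractions giving distinct steps and confirm them in pH-controlled bioreactors. I should allow for losing roughly a fifth of titer at the top.

Not all labs see this benefit, and more sugar or different timing could explain it as well as glucose competition. I'll check with wells given equal fucose on the same days and unreduced glucose before promising any lots.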